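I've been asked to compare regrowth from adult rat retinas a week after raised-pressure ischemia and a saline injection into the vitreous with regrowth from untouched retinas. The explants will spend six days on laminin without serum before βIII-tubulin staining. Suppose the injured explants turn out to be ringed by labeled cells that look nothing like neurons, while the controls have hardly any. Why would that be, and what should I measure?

That pattern is what this preparation does. More glia grow out after ischemia and injection, and some express βIII-tubulin along with GFAP, mostly around the nucleus. I should expect dozens of these cells per injured explant and only a few per control.

What sets them off is less settled. Ischemia is a likely trigger, but the puncture or injection could be responsible, and my two groups differ in all three. A GFAP stain can identify the cells, but it won't explain their arrival. I need punctured, injected shams before I credit ischemia with any difference.

Total tubulin area would score these cells as axons. I can't correct for that with a fixed discount, since the excess is unknown and true axon growth may rise too.

So I'll label tubulin, GFAP and nuclei in every group and have the slides coded. Around each whole explant, I'll count tubulin-positive, GFAP-negative fibers reaching beyond 200 µm from the edge, tracing any that travel along glia. People use this count already, though my reason for choosing it isn't a direct test against area. Glial outgrowth and double-positive cells will get their own columns.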